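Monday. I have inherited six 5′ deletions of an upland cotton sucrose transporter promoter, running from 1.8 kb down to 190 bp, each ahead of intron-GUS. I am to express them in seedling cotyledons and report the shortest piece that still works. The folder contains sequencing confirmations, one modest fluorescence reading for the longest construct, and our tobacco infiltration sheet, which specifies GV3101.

My answer hangs on the faintest fragments, so I cannot afford to throw away signal. Following that sheet could cost me about nine tenths of it, and I might put the boundary wherever detection happened to fail. I will move all six plasmids and a promoterless control into LBA4404, which should yield around ten times as much as GV3101 and four times as much as EHA105. Those ratios have little evidence behind them, so I will check with my longest construct.

Next I will sample the longest and weakest constructs on days three, four and five, looking for clear separation from background in healthy tissue. The full series gets at least three seedlings per construct.

What could mislead me? LBA4404 provokes more wound transcription, and Silwet L-77 would add to it, so that bottle stays shut unless I am still short of signal. I will measure GhWRKY40 against GhUBQ7 in inoculated and untreated plants. If the decisive deletion removes a W-box, I will repeat that pair using EHA105 with 0.01% Tween 20 before believing it.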